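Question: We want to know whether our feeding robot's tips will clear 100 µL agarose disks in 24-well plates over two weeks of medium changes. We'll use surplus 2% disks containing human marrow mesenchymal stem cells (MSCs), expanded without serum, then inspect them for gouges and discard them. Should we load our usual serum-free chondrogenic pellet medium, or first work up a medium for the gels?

Best answer: You would be taking a medium proven on packed cells and feeding it to scattered ones. That can cost cells their lives, possibly because neighbours and attachment were supplying support that the liquid lacks. Your MSCs are susceptible: they can die in agarose by day 10 in pellet medium, although chondrocytes survive. This is why differentiation runs include 5% of the defined expansion medium SPE-IV.

For that loss to mislead you, however, your measurement must depend on living cells. Whether a tip strikes a disk depends on the tip's path and the disk's size and position. The agarose sets the shape, and will show a gouge whether its occupants are alive or dead. Load your usual medium, run the full feeding schedule and inspect the disks.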